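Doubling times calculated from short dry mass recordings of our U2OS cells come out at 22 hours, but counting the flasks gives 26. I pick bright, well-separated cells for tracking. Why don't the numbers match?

Your selection is the most likely reason. Bright, well-separated cells tend to be healthy and uncrowded, whereas flask counts include slow, arrested and dying cells. Both numbers can be right, and a four-hour gap is modest.

- Test selection first by reanalysing your existing movies. Sum the dry mass over whole fields, including clusters, and fit its logarithm against time. If the answer moves towards 26 hours, you have your explanation.
- The flask estimate may include lag after plating or slowing near confluence. Count replicates at four or five time points, starting a day after seeding and staying below about 70% confluence, then fit the log counts.
- Short recordings magnify background drift and segmentation errors. A cell gains only about 3% per hour, so a 1% error over two hours is enough to produce your gap. Record for at least 24 hours, and image fixed cells to check for drift.
- Cell loss lowers net growth, and losing just 0.5% per hour would turn 22 hours into 26. Look for deaths in the movies and floating cells in the flask.

If the gap survives these checks, measure mass and cell number in the same dish for 48 hours. Their doubling times should agree provided average cell mass stays constant. Until then, report 22 hours as the mass doubling time of selected isolated cells.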